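When activating a fly's "brain" neurons produces extra sleep followed by less, it is easy to conclude that the fly has slept its fill. Yet the genetic driver also labels nerve cord cells, and these probably cause the later drop.

Skin disease in OX40-Cre mice invites a similar mistake. The line is used to delete genes in T cells, but deletes them in epidermis as well. In each case, two populations answer to one name.

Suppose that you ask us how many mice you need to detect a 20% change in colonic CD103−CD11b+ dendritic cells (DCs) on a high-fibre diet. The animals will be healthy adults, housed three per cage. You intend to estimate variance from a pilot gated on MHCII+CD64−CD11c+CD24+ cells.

That calculation assumes that one marker rule captures one population. Where an overlooked lineage shares the markers, its numbers and fluctuations enter the estimate, and replication cannot remove them. Your gate, like those drivers, reaches extra cells: colonic macrophages lacking CD64, F4/80, CD88 and CX3CR1. They raise the baseline and could mimic or mask a dietary effect.

Put both CD14 and CD26 into the pilot. Expect roughly 30% of the gate's CD103−CD11b+ cells to be CD14+, but don't subtract or dump that portion, because it includes DCs. Exclude only the CD14+CD26− macrophages, sum the two CD26+ populations in each mouse, and calculate group size from those counts, allowing for cage effects.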